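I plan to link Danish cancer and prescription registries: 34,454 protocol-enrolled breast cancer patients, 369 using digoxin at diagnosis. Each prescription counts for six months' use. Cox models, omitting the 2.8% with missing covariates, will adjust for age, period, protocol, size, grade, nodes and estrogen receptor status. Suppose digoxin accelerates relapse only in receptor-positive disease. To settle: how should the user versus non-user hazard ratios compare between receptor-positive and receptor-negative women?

What my Cox model responds to is the rate of recorded relapse among women still under follow-up, split by whether they recently collected digoxin. So I need to ask what else could move that rate, and whether it would do so differently by receptor status.

Dropping incomplete records could bias things if those women differed in both digoxin use and relapse. But 2.8% is about 965 women, including roughly ten users at the cohort's rate. Even twice that number would need an extreme, receptor-specific relapse pattern to create or erase the contrast, and I see no reason to expect one.

Digoxin also marks heart disease, so users may get gentler cancer treatment, be investigated less or die before relapsing. Adjusting for age and protocol absorbs part of this, and censoring at death gives me the cause-specific hazard I want. If digoxin did nothing, I would expect both ratios near one, or both shifted modestly in the same direction. The six-month window will misclassify some women who stop, but digoxin is usually taken long term, so the dilution should be slight.

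Precision is the tighter limit. If roughly a fifth of tumors are receptor-negative, I have about 70 such users at diagnosis and perhaps 10 to 20 relapses. That leaves their ratio uncertain by a factor of roughly 1.5 to 2 either way, without changing its expected value.

I therefore expect a user versus non-user hazard ratio above one in receptor-positive women and close to one in receptor-negative women, with the pooled estimate nearer the receptor-positive figure. I would update exposure over time and test the digoxin-by-receptor interaction directly, remembering that a modest real difference could miss significance.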